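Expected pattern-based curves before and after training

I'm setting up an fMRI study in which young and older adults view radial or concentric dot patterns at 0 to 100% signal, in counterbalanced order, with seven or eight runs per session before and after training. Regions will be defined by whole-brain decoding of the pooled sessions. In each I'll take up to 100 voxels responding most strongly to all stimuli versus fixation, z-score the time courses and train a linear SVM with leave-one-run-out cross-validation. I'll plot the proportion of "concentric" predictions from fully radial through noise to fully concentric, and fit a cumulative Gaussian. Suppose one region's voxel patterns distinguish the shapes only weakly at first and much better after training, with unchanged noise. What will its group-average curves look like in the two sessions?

The plotted proportion reflects how often a held-out voxel pattern falls on the concentric side of the classifier's boundary. With 100 voxels, chance correlations can certainly fit the training data, but they do not carry into independent runs when order is counterbalanced. Without shape information, the group curve would lie flat near 50%. A cumulative Gaussian could still be fitted, but its slope would be near zero and its threshold meaningless.

Defining regions from the same data could slightly inflate apparent discrimination. However, pooling treats both sessions alike, and selecting voxels by all stimuli versus fixation favours neither shape. This bias is unlikely to create or hide a large training effect, although selection within training folds would give cleaner absolute values. Z-scoring also preserves the improved separation relative to noise.

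Before training, the curve should be shallow, rising from somewhat below 50% for fully radial patterns to somewhat above it for fully concentric ones. Afterwards it should be clearly steeper and more sigmoidal, with endpoints nearer 0% and 100%, though not necessarily reaching them. Both curves should cross about 50% at pure noise, with a smaller fitted Gaussian width after training.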